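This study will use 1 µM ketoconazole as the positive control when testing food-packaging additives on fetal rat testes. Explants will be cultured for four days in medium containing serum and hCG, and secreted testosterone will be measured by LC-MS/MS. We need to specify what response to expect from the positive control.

No effect size will be assumed. In human fetal testis explants with serum, ketoconazole lowers testosterone without hCG, while sparse evidence suggests that adding hCG can obscure the fall. Results differ between laboratories, and for rat tissue this is a risk to check.

A pilot will cross vehicle and ketoconazole with the presence and absence of hCG. We will compare percentage suppression against litter-matched controls, in early and late medium. We will omit hCG if it weakens suppression and controls keep secreting without it, and retain it if suppression is undiminished.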